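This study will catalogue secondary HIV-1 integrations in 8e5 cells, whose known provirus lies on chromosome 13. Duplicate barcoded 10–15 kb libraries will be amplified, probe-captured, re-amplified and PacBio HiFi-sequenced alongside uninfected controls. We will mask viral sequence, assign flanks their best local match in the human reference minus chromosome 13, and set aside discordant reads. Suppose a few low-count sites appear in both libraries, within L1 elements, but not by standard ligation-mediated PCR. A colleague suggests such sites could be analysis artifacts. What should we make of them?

The reference lacks chromosome 13, yet most captured flanks will come from the known provirus on that chromosome. Those flanks cannot map to their true origin, so the aligner will give them the best match available elsewhere. If they contain L1 sequence, many similar copies on other chromosomes can accept them, creating apparent integrations within L1 elements.

Our safeguards would not prevent this. Both libraries share the same provirus and pipeline, so the error would replicate. Uninfected controls have no viral junctions to misplace. Removing discordant reads would still leave reads with only one flank, particularly those that end inside the repeat. Low counts and a negative ligation-mediated PCR could fit a rare real integration, but together with the L1 location they fit misassignment better.

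We will therefore treat these sites as probable mismapped reads from the known provirus. We will realign their full flanks to the complete reference, including chromosome 13, and compare each virus–host junction directly with the known junctions. An identical breakpoint and adjoining host sequence will identify a read as coming from the known provirus. Such reads should be removed only after this competitive alignment.

A site will enter the catalogue only if it has a distinct junction, its flank extends into sequence unique to the new locus, and junction-specific PCR with sequencing confirms it. Until then, these calls are not evidence of secondary integration.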